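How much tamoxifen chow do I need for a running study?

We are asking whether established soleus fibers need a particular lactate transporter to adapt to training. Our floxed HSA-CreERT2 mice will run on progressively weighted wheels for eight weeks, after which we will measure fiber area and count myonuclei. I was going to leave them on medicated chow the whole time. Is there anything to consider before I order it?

Finish the tamoxifen before the wheels go in. Give five daily doses, wait about two weeks as a precaution, and train the mice on ordinary chow.

Weighted running recruits satellite cells, and their descendants turn on the skeletal actin promoter as they differentiate. With drug still around, they may lose your transporter before joining a fiber. Poor adaptation could then come from either population.

Those cells will now carry working alleles into the fibers, so measure that contribution. Verify the knockout in sedentary animals, and look for returning transcript inside trained fibers by in situ hybridization. The share of unrecombined myonuclei is roughly 1 − e × N0/N1, where e is starting deletion efficiency and N0 and N1 are nuclei per fiber in sedentary and trained mice. If plenty of transcript returns, normal adaptation is inconclusive.

The support for this is limited, comes from surgical overload, and varies between labs. Run a pilot in which you sort myogenic cells, differentiating ones included, after 3–7 days of running. If they show tamoxifen-dependent recombination, wait longer before training.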